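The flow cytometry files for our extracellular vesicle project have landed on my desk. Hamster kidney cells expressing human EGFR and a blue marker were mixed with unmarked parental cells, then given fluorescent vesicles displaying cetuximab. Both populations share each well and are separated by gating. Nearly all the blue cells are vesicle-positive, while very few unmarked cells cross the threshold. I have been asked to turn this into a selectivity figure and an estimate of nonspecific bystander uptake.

Sharing a well gives the populations equal exposure, but it doesn't make the unmarked cells receptor-negative. They may express hamster EGFR, and cetuximab's failure to bind mouse EGFR doesn't exclude that route. A contribution near 1% of the engineered signal would hardly affect a subtraction, yet it could dominate the denominator of my selectivity ratio. I need each population's background measured with its receptors blocked.

1. I'll set up replicate cocultures with vehicle, vesicles, or vesicles plus unlabeled cetuximab. The blocker goes in an hour beforehand and stays throughout. I'll try about 80 µg/mL and titrate to a plateau.

2. I'll include an isotype competitor, which should leave uptake alone, and vesicles displaying an irrelevant antibody, which should resemble the blocked condition.

3. I'll record mean fluorescence for each whole population after excluding dead cells and doublets. Counting positives can hide weak uptake. If the parental signal is too close to autofluorescence, I'll need a more sensitive readout.

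4. I'll subtract each population's own vehicle value, giving U without blocker and B with it. Receptor-dependent uptake is U − B, and its share is (U − B)/U. The blocked blue cells supply the blue cells' background, so their U/B gives targeting selectivity.

5. I'll do the same calculation for the unmarked cells. Their B estimates nonspecific bystander uptake, while a reproducibly positive U − B suggests hamster EGFR. Blue minus unmarked tells me only what adding the human receptor gained.

6. I'll stain a pure parental culture with cetuximab. Staining would support the explanation, although confirmation takes knockdown or knockout.

The evidence for this route is confined to one hamster lineage and a different agent, so our vesicles may behave differently. If blocking leaves the unmarked cells unchanged and both populations have similar B values, I can use the parental background after all.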